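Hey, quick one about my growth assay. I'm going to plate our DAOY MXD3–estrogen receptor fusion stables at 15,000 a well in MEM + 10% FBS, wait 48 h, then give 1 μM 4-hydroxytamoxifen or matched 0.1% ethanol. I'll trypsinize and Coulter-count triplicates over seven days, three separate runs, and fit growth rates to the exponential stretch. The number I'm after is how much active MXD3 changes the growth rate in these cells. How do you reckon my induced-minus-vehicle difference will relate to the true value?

A Coulter counter registers particles above a size threshold, so I'm thinking of your slope as division minus death and detachment, whatever causes them. A constant fractional loss during harvesting drops out of that slope, and the ethanol is matched.

What would I see if the fusion did nothing? Any difference would then come from 4-hydroxytamoxifen itself, which only one arm receives. It can slow or kill cells, but its general toxicity usually appears at several micromolar and above, and 10% serum binds much of a 1 μM dose. DAOY is also not a classically estrogen-dependent line. As a rough scale, with a 30-hour doubling time, faking a 20% drop in growth rate would require the drug to cut counts by about a third over four days. That seems unlikely at this dose, so I'd expect nearly overlapping curves. A drug effect would matter mainly if your rate difference were only a few percent.

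Could something hide a real effect? If the fusion were already active in vehicle, I'd underestimate it. Serum estrogens and phenol red can stimulate a wild-type receptor domain, but these constructs normally use a tamoxifen-selective mutant that barely responds to them. Assuming yours does, I'd expect residual leak to trim the difference only modestly.

I also wonder about crowding, since nine days of growth could fill the wells and let the slower arm catch up. Your exponential fit handles that, provided you use the same post-induction window while both arms are subconfluent.

So I expect your induced-minus-vehicle difference to have the right sign and lie reasonably close to the true effect of activating the fusion, averaged over that window and on top of endogenous MXD3. Parental cells with and without 4-hydroxytamoxifen would confirm the attribution, particularly for a small effect, but I'd expect little correction from them.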